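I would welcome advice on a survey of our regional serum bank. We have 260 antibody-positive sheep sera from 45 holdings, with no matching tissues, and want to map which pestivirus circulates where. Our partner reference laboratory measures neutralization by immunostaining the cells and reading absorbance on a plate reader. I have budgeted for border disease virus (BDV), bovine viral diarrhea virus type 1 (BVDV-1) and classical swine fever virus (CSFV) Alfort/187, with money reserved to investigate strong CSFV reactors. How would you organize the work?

Spend that reserve on genotype 2 CSFV in the initial screen. Alfort/187 belongs to genotype 1, and sheep exposed to a CSFV-related ovine pestivirus can have titers in the tens against it while reaching the thousands against genotype 2. Their BDV titers often fall in between. Whatever instrument reads the plates, those holdings could appear on your map as BDV and never qualify for follow-up.

First, settle the panel. Keep Alfort/187 and add Diepholz and Catalonia01, as individual sera can favor either of these genotype 2 strains. Complete it with BVDV-1, BVDV-2, a regional BDV and a second BDV, plus the ovine virus if your partner can obtain it. If money is short, test fewer sera from heavily sampled holdings.

Second, run each serum against all the viruses side by side. Dilute until neutralization is lost, which may take you to around 1:30,000, because capped titers conceal ratios.

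Third, give each species the highest titer of any of its strains. Never average the CSFV genotypes. Divide the best species' value by the second best, accept a lead of four or more, and classify a holding only when its animals agree.

Fourth, mark a holding as probable BDV only when that lead extends over genotype 2 CSFV. Where genotype 2 stands at least fourfold above BDV and BVDV, record a suspected CSFV-related virus and inform the veterinary authority, which must rule out swine fever itself.

Finally, revisit suspect holdings at lambing to collect placentas, fetuses or samples from weak lambs for sequencing. A CSFV E2 blocking ELISA adds support, but both it and CSFV PCR in the 5′ untranslated region can react with the ovine virus.

Those sequences are your check on the map. Support for the antibody pattern is narrow, its specificity is unknown, and banked sera may reflect old or mixed infections that behave differently.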